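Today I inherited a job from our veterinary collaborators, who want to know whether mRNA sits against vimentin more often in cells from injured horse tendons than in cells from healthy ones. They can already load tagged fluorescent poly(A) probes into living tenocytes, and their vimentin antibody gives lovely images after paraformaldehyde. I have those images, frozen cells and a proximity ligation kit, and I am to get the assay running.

Those images cannot choose my fixative, since vimentin can stain equally well in preparations that give quite different ligation counts. Hybridization finishes while the cells are alive, which frees me to suit the protein. I will try 10 minutes of methanol and 2 of acetone, both at −20 °C, expecting more puncta than with paraformaldehyde and similar probe signal. That expectation has thin support outside the original cell type, so I will run both on tenocytes, each with untagged-probe and depolymerized-vimentin controls. I will keep whichever gives more specific puncta per probe volume while preserving RNA and filaments.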